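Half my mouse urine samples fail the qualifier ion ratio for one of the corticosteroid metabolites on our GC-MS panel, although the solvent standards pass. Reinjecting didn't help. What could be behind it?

Most likely, something in the urine coelutes and contributes to one of your ions. Overlay both ion traces for a failing sample, a passing sample and a standard, then compare peak sizes.

- A shoulder or shifted apex indicates interference. A high qualifier-to-quantifier ratio implicates the qualifier, while a low one implicates the quantifier and means your concentrations may be inflated. Run a failing extract in full scan and choose a cleaner ion, preferably at higher mass, or slow the ramp to about 2 °C/min around the peak.
- If only small peaks fail, the qualifier is probably too weak. Confirm with a standard diluted to the same level, check the integration baselines, and increase dwell time or extract more urine.
- If only the largest peaks fail, suspect detector saturation and dilute.

Also sort the failures by sex and genotype. Half the samples failing could reflect a sex-dependent metabolite, and mouse urine contains many steroid isomers with shared fragments. Spike a failing sample with standard before derivatization: a broadened or split peak suggests you have been measuring a different compound.

If interference persists, add a cleanup step or try a column of different polarity. Revalidate any new ions in spiked urine, and flag the affected results rather than widening the tolerance.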